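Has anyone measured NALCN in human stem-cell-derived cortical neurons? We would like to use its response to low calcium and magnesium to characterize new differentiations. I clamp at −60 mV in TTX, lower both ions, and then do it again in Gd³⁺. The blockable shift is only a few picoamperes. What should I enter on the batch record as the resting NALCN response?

Don't enter that shift yet. In neocortical neurons, lowering those ions can bring up a voltage-dependent outward current, also Gd³⁺-sensitive, that conceals NALCN around rest. Whether yours have it needs checking, so repeat your subtraction at steps between −100 and −50 mV. Reversal far below 0 mV suggests they do. In that case, take the −100 mV value, where overlap looks least, check that current divided by voltage levels out there, and multiply by 0.6 for driving force. Record both numbers. The scaled one is only a ballpark, and the truth could be larger: it requires ohmic NALCN, whereas hyperpolarization can cut the channel's conductance in cell lines.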